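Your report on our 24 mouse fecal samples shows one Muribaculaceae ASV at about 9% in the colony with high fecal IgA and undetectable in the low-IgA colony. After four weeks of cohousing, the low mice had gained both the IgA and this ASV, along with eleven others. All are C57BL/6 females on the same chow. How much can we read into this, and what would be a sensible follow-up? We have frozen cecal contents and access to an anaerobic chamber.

The ASV is a good candidate, but the stronger conclusion is that the high IgA is probably microbially transmissible. Any of the twelve ASVs could be responsible, as could something fecal 16S misses. Cagemates also share microbes, so your effective sample size is the number of cages.

I'd follow up in this order:

- Check both colonies by qPCR for segmented filamentous bacteria, ideally in ileal scrapings, and for Tritrichomonas. Both can raise IgA and are easily missed.
- Gavage low-IgA mice with cecal slurry from either colony, using at least four cages per group. Measure IgA at baseline, two and four weeks, averaging several pellets per mouse.
- Meanwhile, plate high-IgA cecal dilutions on prereduced blood agar with hemin and vitamin K. Muribaculaceae can be slow, so allow 7 to 10 days and screen small colonies by 16S sequencing. Use fresh pellets if recovery is poor, especially from material frozen without glycerol.
- Even if slurry works, low-IgA mice may lack partners a lone isolate needs. Pilot antibiotics in high-IgA mice, and if IgA and the ASV stay low after withdrawal, use treated mice as recipients, with untreated colony mates for comparison. Otherwise use low-IgA mice and treat a negative as inconclusive.
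- Give recipients the isolate, vehicle or whole slurry, and confirm engraftment by qPCR. If only the slurry works, try pooling the isolate with the other transferred organisms.

If the ASV won't grow, transfer serial dilutions of slurry and see which taxa track with IgA. IgA-seq can also help rank candidates, although coating doesn't prove induction.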